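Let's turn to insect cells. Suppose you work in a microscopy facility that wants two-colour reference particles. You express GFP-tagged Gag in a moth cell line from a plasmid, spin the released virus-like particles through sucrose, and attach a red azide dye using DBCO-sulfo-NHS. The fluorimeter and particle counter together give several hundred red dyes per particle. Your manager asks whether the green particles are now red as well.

You'll want to say yes. But those cells also shed vesicles, which pellet alongside your particles, and a fluorimeter cannot tell you who owns the dye. Surely membranes from the same cell react alike? They needn't. In human HEK293 material, a vesicle minority can hold almost everything. We can't assume that carries over to moth cells, so we check.

Ask whether vesicles alone could produce your reading. Take one minus the ratio of green particles to all scattering particles, and call that vesicle fraction f. Subtract a no-DBCO blank from your average, and call that M. Now label vesicles from mock-transfected cells, keeping culture history, vesicle concentration and chemistry the same. Their dyes per particle are E. Provided they are a fair stand-in, each Gag particle is left with (M − fE)/(1 − f). Put error bars on that, because it may be indistinguishable from zero.

Then look down the microscope. What fraction of green spots have a red peak within about 200 nanometres, and how bright are they beside the red-only spots? That is the answer your manager needs.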